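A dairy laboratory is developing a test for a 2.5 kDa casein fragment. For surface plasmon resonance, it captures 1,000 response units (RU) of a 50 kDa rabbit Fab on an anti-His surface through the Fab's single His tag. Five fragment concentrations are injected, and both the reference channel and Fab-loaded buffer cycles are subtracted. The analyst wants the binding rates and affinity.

**1. What should she check before fitting globally, and why?**

She should look for sagging association and negative tails that worsen with concentration, then exclude binding to the reference. Antigen binding can apparently release captured Fab, which antigen-free blanks cannot correct. The fragment yields at most 50 RU, so losing 10 RU of Fab cancels a fifth of that. A model decaying to zero would tend to inflate kd, and the early plateau would distort ka.

**2. How should she fit curves showing those signs?**

She should treat the phases separately. She trims association before each downturn, fits R = Req × (1 − exp(−kobs × t)), and takes ka from the slope of kobs against molar concentration. Timing from the injection's end, she fits R = A × exp(−kd × t) + offset, letting the offset go negative. KD is kd/ka.

**3. How far can she trust the answer?**

The mechanism is unproven and the workaround lacks independent validation. She should shift the windows and omit the highest concentration. Moving estimates or curved residuals call for firmer attachment, such as biotin capture.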